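Can sorting molecules change who their partners appear to be? Two proteins attracted by opposite charges may work together in culture medium, yet leave a gel filtration column separately. Even modest salt weakens their attraction, and the column dilutes them and draws them apart.

Similarly, a complex treated with the cross-linker DSSO can split on a native gel while staying whole in solution. Possibly the reagent weakens a contact, which electrophoresis then breaks. Both procedures undo an association that existed beforehand.

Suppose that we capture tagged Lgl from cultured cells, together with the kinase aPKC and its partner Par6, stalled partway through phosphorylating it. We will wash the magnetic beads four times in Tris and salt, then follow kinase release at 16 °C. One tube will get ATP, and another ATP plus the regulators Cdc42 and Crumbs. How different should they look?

Four washes amount to a separation, and anything that lets go during a separation has little chance to return. Here the washes do the work of the column or gel. The proteins survive them, but the ADP left in the kinase by its last reaction probably escapes.

That matters because ADP's slow departure seems to be what these regulators hasten. An empty pocket admits ATP freely, so expect both tubes to release most of their kinase within minutes, making the regulators look dispensable.

Whereas the column calls for gentler conditions, this loss can be repaired afterwards. Preload half the washed beads with 10 µM ADP in buffer containing 10 mM MgCl₂, lengthening the incubation until ATP-only release stops falling. Without washing again, add 100 µM ATP, with or without regulators. On preloaded beads, expect little release with ATP alone, and nearly complete release within 15 minutes when active Cdc42 and Crumbs join it.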